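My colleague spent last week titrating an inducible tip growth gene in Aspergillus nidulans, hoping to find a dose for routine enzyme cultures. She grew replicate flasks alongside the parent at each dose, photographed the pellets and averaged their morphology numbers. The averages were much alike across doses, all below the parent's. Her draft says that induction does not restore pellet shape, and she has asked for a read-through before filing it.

The conclusion does not yet follow. Morphology number is close to (solidity/aspect ratio)^1.5, so a constant value only establishes a constant ratio. Pellets that become rounder while regaining scattered clumps of normal hyphae can lose solidity at the same rate. Any gain in size also goes unrecorded.

She should replot diameter, area, aspect ratio and solidity one by one beside the score. She also needs pellet area as a percentage of total fungal area, using visually checked cutoffs and omitting mats. Each variable should be compared with the same-dose parent and between consecutive doses, with uncertainty taken from flasks.

If solidity worsens while the others improve, she should examine the edges microscopically for vigorous hyphae, tearing or tracing errors. Uneven regrowth is only thinly documented, in A. niger, so she must see it herself.

The revised draft should order doses by closeness to the parent in diameter, aspect ratio and pelleted percentage, adding solidity only where pictures justify it. It should acknowledge ties, conflicts and unrepaired defects, and cross-check against germling hyphal length and length per branch on agar.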